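Ranking variants of the protein APC means measuring how much each helps to mark another protein for degradation. With all enzymes at full strength, much of the target gets marked regardless, so good and poor variants crowd together near the assay's limit.

Drug tests on arterial muscle cells have a related weakness. A strong stimulus can elicit its whole effect on calcium despite substantial inhibition of the intervening kinase pathway, probably because little kinase is needed. In each, spare capacity disguises a large loss.

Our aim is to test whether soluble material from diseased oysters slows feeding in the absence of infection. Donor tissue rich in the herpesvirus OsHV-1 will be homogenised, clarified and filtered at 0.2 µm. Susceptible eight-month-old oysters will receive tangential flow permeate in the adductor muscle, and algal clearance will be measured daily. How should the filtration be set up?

The surplus here is virus, and disease is the endpoint that may barely notice its depletion. Residual infection could masquerade as a soluble feeding inhibitor. Those other assays benefit from being weakened, but our clearance test should stay sensitive.

Do not select fibres by virion diameter. Roughly one twentieth of OsHV-1 can cross a 750 kDa membrane and kill injected oysters about as efficiently as the whole inoculum, probably because lethality has already levelled off.

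1. Fit a 500 kDa module. No larger cutoff has evidence of a nonlethal filtrate, and even this one needs validating with homogenate fed directly.
2. Bring fractions back to the starting volume with virus-free seawater, and determine genomes per injection by qPCR.
3. Follow survival in susceptible oysters given permeate, feed or seawater.
4. Release the permeate for feeding experiments only if it shows no infectivity. Otherwise, refilter or drop to 300 kDa and retest.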